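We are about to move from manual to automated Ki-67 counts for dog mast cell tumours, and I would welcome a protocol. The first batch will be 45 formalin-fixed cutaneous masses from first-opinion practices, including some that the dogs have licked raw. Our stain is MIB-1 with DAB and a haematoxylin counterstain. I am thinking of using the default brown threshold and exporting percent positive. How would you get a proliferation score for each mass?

A quick export could make your inflamed masses look more proliferative than their tumour cells are. By eye you can usually skip granulocytes, but software counts those that stain weakly, along with labelled reactive stromal cells. Expressing the result per mm² leaves them in. Here is what I would do.

First, annotate the tumour, cutting out the ulcerated surface, adnexa, larger vessels and any lymphoid follicles.

Second, estimate inflammatory cells against tumour cells as under 1%, 1–10% or over 10%. Call the last group marked, and note any mass with abundant reactive stroma. Marked cases tend to score higher on both percentage and density. Counted leukocytes may explain that, but so may faster growth, so prepare your batch summaries with and without them and retain both.

Third, grade the nuclei by mean DAB in their centres, on a scale running from 0 for darkest to 255. Use under 70 for strong, 70–120 for moderate, 120–170 for weak and over 170 for negative, then tune these starting values to your system.

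Fourth, add an "unreliable" flag to every marked or stroma-rich case. Remove it only if you later confine the count to mast cells.

Finally, give most of your attention to a check before the batch runs. On a few inflamed slides, click through about 100 positive detections, writing down the cell type and intensity class of each. Take care with histiocytes and reactive stromal cells, which often resemble tumour cells.

If you find almost nothing but tumour cells, export all positives and expect unstained leukocytes to lower the percentage. If you find a sizeable share of other cells, but few among the strong nuclei, first try strong nuclei per mm². That agrees better with manual hotspot scoring than percent positive does, but it omits paler proliferating tumour cells, so report the usual measures beside it. If other cells are common even among strong nuclei, or you cannot name them, try double labelling with KIT and Ki-67 and count the mast cells alone.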